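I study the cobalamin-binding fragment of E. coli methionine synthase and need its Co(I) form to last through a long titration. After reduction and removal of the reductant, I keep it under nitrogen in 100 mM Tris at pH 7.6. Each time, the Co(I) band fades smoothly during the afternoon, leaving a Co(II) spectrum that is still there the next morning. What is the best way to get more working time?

Most people would degas harder, but persistent Co(II) argues against a substantial leak, although trace oxygen remains possible. Test the buffer first. In the photoreceptor CarH, anaerobic Co(I) decays faster in Tris than in phosphate. That evidence covers one protein, so check yours by exchanging half the sample thoroughly into 50 mM sodium phosphate. Match pH, ionic strength, temperature, reduction and degassing, then compare Co(I) loss near 388 nm. If phosphate slows it, titrate in phosphate. To confirm the cause, add Tris back and see whether the rate rises with its concentration.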